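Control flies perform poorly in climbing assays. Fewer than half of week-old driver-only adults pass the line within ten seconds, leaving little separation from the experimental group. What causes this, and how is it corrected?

The likeliest cause is handling, especially recent CO2 anesthesia, since about 80% or more of healthy week-old flies should climb 8 cm in ten seconds. Sort them into single-sex groups of ten at least 24 hours beforehand, preferably 48, and transfer them without anesthesia into clean, dry, static-free vials. Allow 15 minutes to settle, then test at 23 to 25°C under even lighting at a fixed time of day. Use three consistent taps, and film three to five trials a minute apart.

Next most likely is the driver or its background, as Gal4 can impair movement, particularly when homozygous or kept at 29°C. Use heterozygous controls made by crossing the driver to the UAS line's background strain, and backcross for five or six generations if needed. Some driver insertions also disrupt their host gene, which backcrossing will not fix. Poor rearing also slows flies, so avoid crowding and provide fresh food every two or three days.

To distinguish these, test wild-type flies alongside. If both climb badly, correct the handling, rearing or line height. If only the driver flies fail, even after outcrossing, switch drivers.

If the controls are healthy but simply slow, score height climbed, or use a pilot to choose a time limit that about 80 to 90% of controls meet, and fix it before comparing genotypes.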